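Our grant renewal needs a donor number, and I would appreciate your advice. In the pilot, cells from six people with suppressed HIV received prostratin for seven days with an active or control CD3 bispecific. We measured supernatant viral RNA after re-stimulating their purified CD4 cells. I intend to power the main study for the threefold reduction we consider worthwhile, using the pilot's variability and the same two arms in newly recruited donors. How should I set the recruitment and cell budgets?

That calculation could leave you underpowered. PKC agonist pretreatment can depress the later RNA response by itself, potentially leaving no visible benefit from the bispecific. If half your donors cannot show an effect, the mean log reduction halves, and threefold becomes about 1.7-fold. At unchanged variance, a pooled test then needs roughly four times as many donors. Obtaining a given number of unaffected donors takes about twice as many recruits. One half is a weakly supported planning figure, so calculate several scenarios.

Above all, budget cells to measure this in every recruit, because your pilot cannot classify new people. Run replicated vehicle (V), prostratin-only (A), prostratin-plus-control (C) and prostratin-plus-active (T) arms, all re-stimulated alike. Specify beforehand that an A/V drop beyond replicate variation earns a flag. Report 100 × (1 − T/C) from medians for everyone, pooled and grouped, and treat flagged nulls as inconclusive without excluding them.

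If cells run short, omit A and use C/V, accepting that sharing C between the ratios can exaggerate group differences.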